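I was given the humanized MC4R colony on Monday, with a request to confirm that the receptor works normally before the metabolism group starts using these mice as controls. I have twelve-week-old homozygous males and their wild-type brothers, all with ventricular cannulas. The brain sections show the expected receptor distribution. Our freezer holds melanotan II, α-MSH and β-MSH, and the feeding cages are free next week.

Most people would inject 1 nmol of melanotan II and watch both groups stop eating. That would show me the receptor can respond, but enough agonist drives even an insensitive receptor to the full effect. Switching to a nanomole of natural ligand leaves the same problem.

I need a dose that only just works reliably in the wild-type brothers. I'll find it in three- to fivefold steps using α-MSH, since mice don't make β-MSH. Around 40 pmol may expose a deficit that disappears by 200 pmol, though support for those numbers is slim and my pilot gets the final say.

Both genotypes will then receive vehicle, the low dose and five times that dose, two hours before lights-off. I'll divide five-hour intake by individual baseline and test the genotype-by-dose interaction.

A shortfall that the larger dose overcomes means reduced sensitivity. Failure at both sends me to melanotan II and trafficking checks, while maximal suppression everywhere means I must dilute further. I'll also weigh everyone, since weak MC4R signaling promotes obesity.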